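Labels that seem exclusive in one setting often pick up strangers in another. Beads against the astrocyte marker ACSA-2, applied to young mouse forebrain, also capture cells of the myelin-forming lineage, probably through a shared antigen. RNA from those cells then passes for astrocyte RNA.

The genetic driver Atoh1-CreERT2 has a comparable weakness. It marks touch-sensing Merkel cells in skin, but can mark mostly other cells in the mouth. Each time, the intended group gets credit for whatever else was selected.

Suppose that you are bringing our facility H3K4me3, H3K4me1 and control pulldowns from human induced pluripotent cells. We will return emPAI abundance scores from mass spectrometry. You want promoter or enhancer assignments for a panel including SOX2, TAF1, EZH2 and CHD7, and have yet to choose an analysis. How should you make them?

Taking the higher score would make H3K4me1 your enhancer label, and EZH2, part of the promoter-binding Polycomb complex PRC2, could be the stranger it admits. These scores describe all occupied chromatin, rather than peak locations. In mouse embryonic stem cells, Polycomb spreads around weak promoters low in both marks, producing near ties that tip PRC2 toward false enhancer calls. In your cells, we can only suspect the same.

We recommend keeping proteins at least fivefold above control and making provisional calls with the ratio alongside. Flag every PRC1 and PRC2 subunit regardless of direction. Then examine ChIP-seq from matching cells across whole bound regions and several kilobases of flank. If the problem carries over, EZH2 should surround promoters where both marks are weak.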